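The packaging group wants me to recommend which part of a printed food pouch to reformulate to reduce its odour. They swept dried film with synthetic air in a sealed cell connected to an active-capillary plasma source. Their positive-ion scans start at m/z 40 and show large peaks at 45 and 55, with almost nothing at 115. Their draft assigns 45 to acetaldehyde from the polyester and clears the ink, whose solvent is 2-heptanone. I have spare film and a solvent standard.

My recommendation depends on whether 45 is an intact molecule. Dried film in cylinder air supplies very little water, and 2-heptanone itself can give 45 and 55 under those conditions.

The likely cause is protonation by m/z 29, probably N₂H⁺. The energy released is PA(ketone) − PA(N₂), where PA is proton affinity, so 810–840 minus 494 gives about 320–350 kJ/mol. Almost no MH⁺ need survive, even with collision energy off. Searching for an NO⁺ adduct at 144 would not clear the ink either, since dry gas need not make adduct formation dominant.

First I will record a blank down to m/z 10, because their scans missed the reagent ions. Finding 29 alongside 30 and 32 would indicate dry chemistry. Finding 37 with 55 would indicate water clusters, so 55 alone settles nothing.

Next comes the deciding measurement. I will pass about three quarters of the inlet flow through pure water, allow at least eight minutes, and run film and standard at constant humidity. If 115 and its hydrate at 133 appear while 45 collapses, the ink is back under suspicion. A persistent 45 would need checking against acetaldehyde.

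Then I will return to dry gas at identical source settings, wait for stable reagent ions and record a separate solvent reference, expecting much less signal. I will compare it with humid-generated 115 fragmented in argon, starting around 20 V. Shared main fragments and a weak McLafferty ion at 58 would support fragmentation through protonation.

Finally, I can react 29 with CO₂ at zero collision energy. A product at 45 supports N₂H⁺, although some HCO⁺ could still be present.

This mechanism is inferred from a few compounds on one instrument, so my own standard has to bear it out. Until then, I cannot blame the polyester.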